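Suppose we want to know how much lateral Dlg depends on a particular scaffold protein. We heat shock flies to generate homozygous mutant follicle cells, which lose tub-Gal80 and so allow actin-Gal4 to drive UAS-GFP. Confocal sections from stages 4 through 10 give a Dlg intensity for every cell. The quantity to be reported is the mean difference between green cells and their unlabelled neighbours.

Green cells can include non-mutants once stage 6 begins, probably because Gal4 exceeds Gal80's capacity. If their share is f and the true difference is D, we measure f × 0 + (1 − f)D, understating the defect. Recovering D therefore requires scoring earlier chambers or genotyping without Gal4, for example by ubiquitin-driven nuclear GFP loss. The leak rests on one unquantified account, so verify it in matched FLP-less flies.

Marker loss also has two sources, since injury can remove GFP and Dlg from healthy-looking cells. Hence dissect gently, fix before pipetting, and check twin spots and clone-free controls.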